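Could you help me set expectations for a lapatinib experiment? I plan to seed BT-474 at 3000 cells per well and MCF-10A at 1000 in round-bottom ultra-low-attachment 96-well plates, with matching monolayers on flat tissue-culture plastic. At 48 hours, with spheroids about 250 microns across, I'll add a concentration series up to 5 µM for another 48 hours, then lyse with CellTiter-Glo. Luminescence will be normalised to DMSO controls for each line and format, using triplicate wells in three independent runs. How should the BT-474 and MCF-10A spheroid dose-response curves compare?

The obvious expectation is that BT-474 will be much more sensitive. It is HER2-amplified and depends on that signalling for growth and survival, whereas MCF-10A has no such amplification.

Two things could narrow the gap. Poor penetration could protect BT-474, but a permeable small molecule has ample time to cross a radius of roughly 125 microns in 48 hours. MCF-10A also relies on EGFR, which lapatinib inhibits, but it generally takes higher concentrations to affect these cells. They also proliferate little as suspended aggregates, leaving little growth to inhibit. Any baseline loss from detachment is shared by their DMSO controls, as is the effect of the lower seeding number.

The expected difference therefore holds. BT-474 spheroids should show a clear dose-dependent fall in ATP, with a midpoint roughly in the tens to hundreds of nanomolar, probably levelling off above zero after only 48 hours. The MCF-10A curve should lie well to the right and be shallower, staying near control through most of the series, with any decline mainly at micromolar concentrations.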